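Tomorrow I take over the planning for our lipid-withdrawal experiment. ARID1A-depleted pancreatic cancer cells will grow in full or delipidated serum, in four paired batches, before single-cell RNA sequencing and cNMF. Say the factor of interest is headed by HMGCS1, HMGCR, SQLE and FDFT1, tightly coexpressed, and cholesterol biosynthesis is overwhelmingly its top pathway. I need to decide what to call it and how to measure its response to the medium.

When would I hold back a name? Pancreatic cancer cells depleted of ARID1A produce a recurring factor whose genes barely move together and point to no main pathway. It reflects real differences among cells, though its heaviest users do not form a shared state.

My factor has neither feature. Its genes are tightly coexpressed and encode enzymes of a single pathway. That makes it a coherent program, and the ARID1A background does not change how I read one. High usage means that a cell is expressing the cholesterol synthesis program strongly.

So the job is routine. I'll fit both media together, rescale each cell's usages to total one, and take this factor's mean in each culture. Within each batch I'll subtract the full-serum value from the delipidated value, leaving four differences. A paired t test and a confidence interval for the mean difference answer the question about medium.

I'll call the factor "cholesterol biosynthesis" and plot the four pairs with its leading genes listed alongside.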